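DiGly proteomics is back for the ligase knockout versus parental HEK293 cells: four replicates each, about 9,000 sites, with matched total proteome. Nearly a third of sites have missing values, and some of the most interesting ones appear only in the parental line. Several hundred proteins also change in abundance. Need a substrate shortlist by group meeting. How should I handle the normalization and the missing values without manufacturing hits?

I'd build the shortlist without imputation and keep two lists, one quantitative and one for presence versus absence.

Remove decoys and contaminants, log2 transform, and median-normalize using sites seen in all eight samples. Normalize the proteome separately. Check PCA and missingness per run first, since one shallow knockout run can create false losses.

For sites with at least three values per group, use MSstatsPTM to adjust for protein abundance, or subtract each sample's log2 protein value and use limma. Start with 5% FDR and a twofold decrease. Show raw site, protein and adjusted changes together, because a rising protein alone can produce an adjusted hit. Flag sites lacking protein measurements.

For the second list, require detection in all four parental samples and no knockouts, with the protein still detected in the knockout and parental intensity well above the detection limit. Rank by intensity without assigning fold changes, and inspect the top chromatograms. Keep near misses, such as three versus zero, as a lower tier. Apply the same filter in reverse for a rough idea of background.

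Prioritize proteins with several decreased sites. If the ligase drives degradation, falling diGly with rising protein is the best pattern. Present them as candidates, since clonal differences can look identical until you rescue with wild-type versus inactive ligase.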